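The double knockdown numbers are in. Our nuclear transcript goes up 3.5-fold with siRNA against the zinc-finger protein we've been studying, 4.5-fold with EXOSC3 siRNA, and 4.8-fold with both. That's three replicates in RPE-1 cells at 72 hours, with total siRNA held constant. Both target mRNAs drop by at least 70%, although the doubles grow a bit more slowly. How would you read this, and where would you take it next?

Your numbers fit the zinc-finger protein acting in the same pathway as the exosome, directly or indirectly. Independent effects would give roughly 7-fold if additive or 16-fold if multiplicative, whereas 4.8 is barely above EXOSC3 alone. I'd call it suggestive, since partial knockdowns make epistasis hard to interpret.

The main alternatives are weaker depletion in the double and a ceiling on accumulation, perhaps because slower-growing cells transcribe less. Blot both proteins in all conditions, which also tests whether losing your protein lowers EXOSC3. Probe for MTR4, RBM7, ZCCHC8 and ZFC3H1 too, since losing an exosome adaptor along with your protein could give the same numbers, even if your protein binds the transcript. Check that the singles had the same dose of each specific siRNA as the double. Repeat at 48 hours with independent siRNAs, and test the interaction on the ΔCq values. Include a couple of PROMPTs and an SNHG transcript: if these also rise when your protein alone is depleted, suspect generally impaired nuclear decay.

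The most useful next experiment is a half-life measurement in all four conditions, using 4sU labeling or a chase sampled at roughly 0, 30, 60, 120 and 240 minutes. A shared pathway predicts similar stabilization in the EXOSC3 single and the double, with little change in synthesis.

If that holds, rescue with siRNA-resistant wild-type and zinc-finger mutant cDNAs, test transcript binding by CLIP-qPCR, and look for MTR4 by co-IP with and without RNase. Knocking down ZCCHC8 or ZFC3H1, checked with the same blots, would then help place it with NEXT or PAXT.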